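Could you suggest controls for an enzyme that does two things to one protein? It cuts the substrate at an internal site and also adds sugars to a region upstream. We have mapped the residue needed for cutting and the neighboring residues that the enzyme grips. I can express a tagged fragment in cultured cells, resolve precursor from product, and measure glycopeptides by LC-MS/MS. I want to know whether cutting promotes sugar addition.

Block cutting by mutating the residues that the enzyme grips, and leave the cleavage residue alone. Even a conservative change at that residue can create a tight, uncleavable binding site. This may hold the enzyme away from the upstream region, lowering glycosylation and making cleavage look necessary.

1. Build the docking mutant and a deletion of the whole site. Add a cleavage-residue substitution only for comparison.
2. Confirm that cutting stops. Compare enzyme binding with the sugar donor present, and check that the upstream region binds the enzyme alone. If it relies on the same docking site, these mutants cannot isolate cleavage.
3. Measure one upstream peptide in each mutant and, separately, in wild-type precursor and product. Divide each glycoform's signal by the total for all forms, including the unmodified peptide.

If docking mutant, deletion, precursor and product agree, cleavage matters little. A drop confined to the substitution is an artifact. Trapping is inferred from limited work on O-GlcNAc transferase and HCF-1 fragments, so use your binding assay and replicates to judge whether it applies.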